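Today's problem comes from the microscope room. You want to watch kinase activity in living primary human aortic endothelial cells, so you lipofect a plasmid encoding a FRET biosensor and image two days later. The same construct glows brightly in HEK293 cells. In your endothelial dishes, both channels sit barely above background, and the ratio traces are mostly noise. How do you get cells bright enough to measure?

You might add more plasmid, but that helps inconsistently, because these cells appear to sense cytosolic DNA and suppress the transgene through TBK1 and IKKε. So use only 2.5 µg DNA per million cells, in complete medium, and add the inhibitor MRT67307 to 5 µM just before the complexes. Rinse at four hours and, crucially, replenish the inhibitor. Wash it out at 24 hours and image at 48. Expect roughly four to five times more protein. That estimate rests on bulk blots, so count bright cells yourself and check that the sensor responds normally.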